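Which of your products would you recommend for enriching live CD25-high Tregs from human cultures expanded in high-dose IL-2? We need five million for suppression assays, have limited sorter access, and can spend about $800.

I don't have a product catalogue or current prices, but my choice would depend on your starting cells. High-dose IL-2 and activation raise CD25 on conventional T cells too, so CD25 beads alone can enrich the effectors you want to remove. Before buying, stain an aliquot for viability, CD4, CD25, CD127, FOXP3 and Helios.

If you expanded purified Tregs and they remain around 80% FOXP3-positive or better, mostly with Helios, skip CD25 selection. Remove any expansion beads and, if viability is below about 85%, use Miltenyi's Dead Cell Removal Kit or a Ficoll spin. This should fit comfortably within $800 if you can borrow a magnet.

If the culture is mixed, rest it without stimulation in low IL-2 (about 10 to 20 IU/mL) for 48 hours, so that effector CD25 starts to fall. Then try Miltenyi's human CD25 MicroBeads II over two successive columns, after depleting any non-CD4 cells. Pilot the recommended bead amount alongside a half and a quarter of it, since fewer beads favor the brightest cells. Assuming 50% recovery, start with at least ten million Tregs, and get a quote that includes columns.

If purity remains poor, spend the money on one sorting session for live CD4-positive, CD25-highest, CD127-low cells, using magnetic enrichment to shorten it. Activated effectors also lose CD127, so a heavily overgrown culture is better restarted from fresh blood. STEMCELL's EasySep Human CD4+CD127lowCD25+ Regulatory T Cell Isolation Kit suits that job, though it may take most of your budget. Expand for about two weeks with CD3/CD28 beads, IL-2 and 100 nM rapamycin to limit effector growth.

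Wash the Tregs thoroughly before the assay, because leftover IL-2 can mask suppression and rapamycin can mimic it. Titrate from 1:1 to 1:16 against dye-labeled responders, with expanded conventional T cells as a control. With 50,000 responders per well, a triplicate series takes only about 300,000 Tregs, so you may need fewer than five million.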